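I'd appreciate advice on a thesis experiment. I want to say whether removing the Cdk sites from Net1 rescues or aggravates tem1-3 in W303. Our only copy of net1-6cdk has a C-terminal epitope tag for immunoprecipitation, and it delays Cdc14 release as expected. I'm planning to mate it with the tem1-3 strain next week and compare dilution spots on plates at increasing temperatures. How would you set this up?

First build untagged net1-6cdk at the native locus in your W303, and sequence it. Untagged, it suppresses tem1-3 and other exit mutants, but a Myc-tagged version reportedly worsens cdc15-2 and dbf2-2. The tag or a hidden strain difference might explain that. Delayed release can't vouch for your stock, since both forms show it.

Spot both versions' tem1-3 doubles beside the singles, in one background, at temperatures revealing either outcome. If they differ, add a tagged wild type and independent isolates. Base your thesis claim on the untagged allele.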